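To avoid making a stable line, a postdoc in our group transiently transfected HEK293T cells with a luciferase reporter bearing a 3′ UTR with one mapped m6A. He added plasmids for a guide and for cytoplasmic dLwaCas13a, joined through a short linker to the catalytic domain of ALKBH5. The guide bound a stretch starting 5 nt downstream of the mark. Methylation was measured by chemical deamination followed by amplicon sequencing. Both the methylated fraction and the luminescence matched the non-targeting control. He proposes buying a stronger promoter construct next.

The guide should be changed before the promoter. Leaving a small gap seems sensible for an enzyme that favours single-stranded RNA, but this particular fusion works best when its spacer pairs across the methylated base. Even a few nucleotides of separation can abolish editing. There is no reason to expect a reporter or a sequencing readout to relax that constraint, and the long reach of some other Cas13 editors is no guide here. Since methylation never changed, the flat luminescence says nothing about the mark's function.

He should first set the adenosine as position 0 and make a spacer that is the reverse complement of −14 to +13. He should add two more 28-nt windows containing that base, such as −10 to +17 and −18 to +9, because the ideal register is unknown. Each needs checking for matches elsewhere, including the endogenous copy of the UTR.

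Next, he should transfect these alongside the original guide and the non-targeting control. Support for the sharp cutoff is thin, so the original guide is a useful test of it. Every guide should also be run with the catalytically inactive H204A fusion.

After allowing at least a day and confirming expression, he should use reporter-specific primers to measure the methylated fraction at the target and at any nearby sites. The guide with the largest fall relative to its H204A partner goes forward, and that fall will probably be incomplete. SELECT offers an independent check: 2^(−ΔΔCt), normalised to an unmethylated position on the reporter and to non-targeting cells, should rise.

Only then should he interpret luminescence or YTHDF2 binding. A guide sitting on the site can block a reader without removing anything, so the effect attributable to demethylation is whatever exceeds that of H204A with the same guide.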